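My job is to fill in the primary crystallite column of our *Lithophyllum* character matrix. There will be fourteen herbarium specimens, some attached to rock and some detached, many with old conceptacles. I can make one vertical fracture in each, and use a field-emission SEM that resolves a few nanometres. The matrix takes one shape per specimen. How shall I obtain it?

Resolution needn't trouble me, since this instrument will easily show plates a few tenths of a micrometre wide.

What bothers me is reducing a layered plant to a single entry. If shape varies with tissue and I photograph wherever the break is cleanest, my column will partly record where I happened to look.

Chance will usually put me in the perithallus, since there is so much of it. Crystallites there can look granular in plants that have rhomboids, and the epithallus is seldom much clearer. I could enter false granular states and separate close relatives.

So I'll score the hypothallus, where plates are reported to be most regular. On attached crusts, that means the cells against the rock. Where the base is missing, I'll seek prostrate cells over a buried conceptacle. I'll read the outermost wall between filaments, face-on, in several cells, and note the tissue each time.

Other groups get mixed results, so I'll photograph the perithallus too in the first few and see whether the contrast holds. If a specimen has no hypothallus, I'll try epithallial and meristem side walls, and if those give only irregular grains, I'll enter "undetermined".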